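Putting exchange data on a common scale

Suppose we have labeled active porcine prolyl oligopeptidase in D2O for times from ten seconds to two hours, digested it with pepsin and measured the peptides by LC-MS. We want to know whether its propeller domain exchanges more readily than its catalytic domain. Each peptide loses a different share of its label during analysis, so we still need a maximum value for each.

Simply incubating the enzyme in 6 M deuterated guanidine may destroy the peptides we need. Although it prefers short substrates, it can cleave itself there, removing peptides containing proline or alanine.

Make two fully deuterated controls. Saturate one with a tight-binding active-site inhibitor before adding denaturant, and give the other only solvent. Take vulnerable peptides from the first. Take the catalytic peptide, if it survives, from the second, since a covalent inhibitor can hide it. The evidence is only qualitative, so check both controls' intensities against the undeuterated reference.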